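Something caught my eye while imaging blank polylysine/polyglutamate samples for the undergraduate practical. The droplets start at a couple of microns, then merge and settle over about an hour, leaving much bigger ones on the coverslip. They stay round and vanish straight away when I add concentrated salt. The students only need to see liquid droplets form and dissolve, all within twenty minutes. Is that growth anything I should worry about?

No, that growth is normal. Liquid coacervate droplets fuse to reduce their surface area and sink because they are denser than the surrounding solution. Their round shape and instant disappearance in salt are just what you want the students to see.

For a twenty minute session, I would run it like this:

1. Have students mix the polymers at the bench, so everyone starts with a fresh, cloudy suspension.
2. Image for five to ten minutes, focusing just above the coverslip to catch fusion. Use phase contrast or partly close the condenser iris.
3. Add concentrated salt at the edge of the drop while they watch.

Make one sample an hour ahead and keep it covered, as its larger droplets will help anyone struggling to focus.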